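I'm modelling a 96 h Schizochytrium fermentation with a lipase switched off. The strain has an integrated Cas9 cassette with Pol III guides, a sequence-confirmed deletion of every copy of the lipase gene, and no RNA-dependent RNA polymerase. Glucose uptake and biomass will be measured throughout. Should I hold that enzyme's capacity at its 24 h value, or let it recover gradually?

Most people would ask whether changing growth will distort the fluxes, but your uptake and biomass measurements cover that. Treating suppression as constant for four days is more interesting, because sustained interventions often lose their grip. With an shRNA in this host, repression slips even under a steady Pol III promoter, possibly because there is no polymerase to amplify the silencing. You would then provisionally discount early knockdown by the roughly 20% that adding one regains at 96 h.

Such recovery needs an intact gene whose transcripts must be continually destroyed. Yours has been deleted, so nothing can be transcribed from it, however the guides behave. Hold that enzyme's capacity constant, at zero, for the whole run.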